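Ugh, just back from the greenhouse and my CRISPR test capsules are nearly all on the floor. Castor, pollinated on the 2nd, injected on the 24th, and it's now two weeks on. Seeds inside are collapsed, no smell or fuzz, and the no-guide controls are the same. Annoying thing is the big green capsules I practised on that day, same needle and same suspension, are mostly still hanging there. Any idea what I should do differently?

The capsules were most likely too young, so inject at about 40 days after pollination. Yours were 22 days old, and castor seeds injected at 20 to 30 days nearly all abort within three weeks, possibly because the endosperm is still dividing. The no-guide controls argue against your target being responsible, while the bigger capsules surviving the same needle and suspension points to stage.

Open a few practice capsules now to check that the seeds are filling, since hanging on doesn't prove they're alive, and test for your reporter or transgene. Timing can shift with cultivar and temperature, so tag flowers and compare injections at 35, 40 and 45 days, with ten or so capsules each across several plants. Cut one open at each age, looking for well-defined endosperm that isn't yet drying. Follow them to harvest and use the earliest stage giving enough expressing survivors. Even at 40 days, expect to lose half or more, so inject at least 25 for every ten you need.

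Include untouched and buffer-only capsules. If buffer alone causes drop, use a finer needle, less volume and a shallower entry away from the stalk, with a second hole to release pressure. If only the bacterial suspension does, lower its density two- to fivefold. If untouched capsules fall too, look at pollination, heat and watering.

Mesh bags will keep fallen capsules identifiable and the toxic seeds contained. If you only need evidence that the guides cut, harvest after five to seven days and sequence amplicons, or test them in leaf protoplasts.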